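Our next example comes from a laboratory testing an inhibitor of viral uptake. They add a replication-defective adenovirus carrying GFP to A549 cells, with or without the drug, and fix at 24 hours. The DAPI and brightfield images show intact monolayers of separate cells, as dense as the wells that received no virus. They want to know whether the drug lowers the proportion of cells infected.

Can we simply count green cells? With a virus that fuses and kills its hosts, we would hesitate, because dying syncytia can go dark while still attached, and we would need to find them by their clustered nuclei. But this vector is replication-defective, and the cells are separate and intact. There are no dying syncytia to miss. So yes, set your threshold on the no-virus wells, divide GFP-positive cells by total nuclei, and compare drug with vehicle, reporting cell number as you normally would.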